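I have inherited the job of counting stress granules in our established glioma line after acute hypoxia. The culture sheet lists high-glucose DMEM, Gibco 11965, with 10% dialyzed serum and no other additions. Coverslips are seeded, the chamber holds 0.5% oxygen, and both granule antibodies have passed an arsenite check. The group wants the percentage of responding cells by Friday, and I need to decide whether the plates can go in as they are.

The catalog number matters here, because 11965 is the DMEM with glutamine and no sodium pyruvate. Many other versions contain 1 mM, and pyruvate can keep hypoxic cells from assembling granules. Had these cultures been in one of those, or in Neurobasal or DMEM/F12, I would have worried about a false negative and changed the medium an hour ahead. But nobody has added any, and dialysis strips small metabolites from the serum. A medium change would solve nothing, so the cells stay in what they are growing in.

I will draw off half the volume to reduce dissolved oxygen and gas the chamber for ten minutes with nitrogen containing 5% CO2. As this is an established line, I will begin with two hours and reflush halfway. Matching plates will stay in the ordinary incubator. Fixative needs to be ready before I open the lid, because reoxygenation quickly disperses granules.

Then I will count cells with cytoplasmic foci carrying both markers, covering roughly ten fields and at least 100 cells per condition in each of three replicates.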